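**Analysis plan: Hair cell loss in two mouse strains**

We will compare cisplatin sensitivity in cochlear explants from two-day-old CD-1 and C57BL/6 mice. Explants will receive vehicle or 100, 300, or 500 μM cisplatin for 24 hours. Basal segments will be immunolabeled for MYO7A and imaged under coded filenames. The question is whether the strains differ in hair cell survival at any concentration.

**Primary outcome.** We will count phalloidin-labeled bundles or cuticular plates above intact, dye-labeled nuclei per 100 μm of matched basal turn. Strains will be compared relative to their own vehicle controls. MYO7A positivity will not be required, because high-dose cisplatin can nearly erase it in preserved cells, probably through translational inhibition. A strain difference in fading could otherwise pass for a difference in death.

**Imaging and classification.** Stacks will span bundles through supporting cell nuclei at uniform settings, supplemented by high-gain MYO7A imaging. Vacancies will be classed as missing. Nuclear fragmentation or cleaved caspase-3 staining will define dying cells, with the layer verified in orthogonal sections.

**Secondary outcomes.** MYO7A counts and intensity will be reported separately. Any deficit against structural counts, which should be absent in controls, will be interpreted as marker loss.

**Validation.** The 100 μM group will serve as the death control. Parallel explants will undergo a 24-hour washout, after which we expect largely restored staining, normal nuclei, and stable counts at 500 μM. Supporting evidence is limited, so we will verify this in both strains and restrict conclusions to short-term preservation.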